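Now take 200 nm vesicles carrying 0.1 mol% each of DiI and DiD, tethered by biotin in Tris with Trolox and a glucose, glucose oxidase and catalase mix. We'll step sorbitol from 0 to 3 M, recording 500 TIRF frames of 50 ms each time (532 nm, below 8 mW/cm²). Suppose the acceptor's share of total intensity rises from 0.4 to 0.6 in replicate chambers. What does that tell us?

We would read the rise as increased FRET, with the dyes coming closer on average as sorbitol remodels the vesicles. Could bleaching, quenching or lipid loss mimic it? Each recording delivers at most 0.2 J/cm², a tiny dose with Trolox and oxygen scavenging present, and losing acceptors would lower their share anyway. Sorbitol is neither a detergent nor an effective quencher, and removing lipid together with its dyes would dim both channels without concentrating what remains. None of these plausibly explains an acceptor-to-donor ratio that more than doubles across replicate chambers. We therefore take the shift as evidence of a sorbitol-induced structural change, consistent with vesicle compaction.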